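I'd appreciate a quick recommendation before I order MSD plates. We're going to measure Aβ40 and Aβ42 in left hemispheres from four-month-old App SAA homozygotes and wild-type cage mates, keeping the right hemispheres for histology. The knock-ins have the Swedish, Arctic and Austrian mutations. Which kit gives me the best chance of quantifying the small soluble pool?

The usual choice would be 6E10, since the Arctic mutation spares its epitope and alters that of 4G8, but epitope position doesn't predict which kit detects more. In brains like yours, the V-PLEX 4G8 kit wins on sensitivity, by an uncertain amount. Before comparing concentrations across genotypes, add equal amounts of synthetic Arctic or mouse Aβ40 and Aβ42 to pooled extract. If they recover unequally, try matched calibrators first. Give Aβ42/Aβ40 too, as it removes any bias common to both peptides. Order the 4G8 plates.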